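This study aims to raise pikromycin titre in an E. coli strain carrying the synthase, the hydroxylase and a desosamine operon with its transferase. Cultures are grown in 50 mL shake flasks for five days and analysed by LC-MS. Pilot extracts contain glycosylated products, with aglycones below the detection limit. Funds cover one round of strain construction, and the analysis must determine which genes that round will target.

We will choose targets by comparing total molar output with that of a matched strain lacking sugar genes. Using biological triplicates and separate calibrations, we will compute R = (glycosides + aglycones)/(control aglycones). Absent aglycone cannot establish adequate sugar supply, because the sugar pathway can itself depress polyketide production. An R well below one will direct construction to deleting the precursor drains rmlC, wecDE and vioAB where present, sparing rmlA and rmlB. A roughly tenfold rise is plausible but thinly supported, so absolute pikromycin titre against the parent will decide success.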